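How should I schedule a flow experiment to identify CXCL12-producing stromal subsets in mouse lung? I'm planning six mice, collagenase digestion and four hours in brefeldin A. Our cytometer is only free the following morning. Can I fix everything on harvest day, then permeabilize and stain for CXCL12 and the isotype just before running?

**Best answer:** That schedule leaves you one combined reading of what each cell contains and what it carries, and such readings overstate contents. NMR of the pigment neuromelanin suffers similarly: clinging compounds pass for pigment, and a solvent blank never shows them.

Your clinging compound would be secreted CXCL12, and your blank the isotype. Cells that bind it could be listed as producers. In mouse melanoma it accounts for most CD34-low fibroblast staining; lung needs checking.

Antibody added after permeabilization detects surface chemokine too, brefeldin A notwithstanding, so add two jobs to harvest day. Stain an intact aliquot on ice before fixing it, and sort each subset for qPCR. Next morning, run surface and total tubes with identical settings, subtract backgrounds, and compare the approximate internal remainder with the transcripts.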